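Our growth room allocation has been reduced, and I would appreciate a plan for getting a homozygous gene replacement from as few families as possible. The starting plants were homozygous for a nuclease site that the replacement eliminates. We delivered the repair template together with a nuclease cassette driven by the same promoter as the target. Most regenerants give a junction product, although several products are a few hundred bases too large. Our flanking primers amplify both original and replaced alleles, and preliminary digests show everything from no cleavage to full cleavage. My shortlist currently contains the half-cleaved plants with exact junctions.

Your shortlist has the pattern expected of a heterozygote, but other things commonly produce it. The promoter in your nuclease cassette lets donor molecules recombine into an exact junction and insert anywhere. Controls for template switching cannot reveal this, because the junction exists in the plant. Ectopic targeting or changes confined to nonreproductive tissue can mislead you too.

Rebuild the shortlist around junction-positive plants showing no cleavage. They probably experienced the vigorous, early cutting that can replace one allele heritably while mutating the other.

Begin by searching all the delivered DNA for primer binding sites. A primer outside the homology arm may still bind the nuclease cassette.

Next, repeat the digests with starting-line product as a control, and require it to cut completely. Calculate cut signal over total signal, rounding to about 0, 50, 75 or 100%. Write down each junction size without excluding any. Extra length may mean donor within donor, or a real replacement sealed by end joining on that side.

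Now make the choice that matters most. Take the 0% plants with either exact or oversized junctions first. Add 50% plants if room remains, and put the 75% and 100% classes last.

Self your choices and sample about twelve seedlings per family. A nonchimeric heterozygote yields at least one replacement homozygote with probability 1 − 0.75^n, which is 97% when n is twelve. Suspected chimeras need more.

Look for seedlings that are negative in an original-allele PCR and positive for the junction, then size or sequence their spanning product to confirm that only the donor-derived allele remains. If the junction is inherited independently of the target, it sits elsewhere. Finish with DNA blots and long-range PCR covering both ends, because events can be one-sided.

Few confirmed events support this ranking, and resistance can come from end joining alone. Only your progeny results can establish a replacement.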